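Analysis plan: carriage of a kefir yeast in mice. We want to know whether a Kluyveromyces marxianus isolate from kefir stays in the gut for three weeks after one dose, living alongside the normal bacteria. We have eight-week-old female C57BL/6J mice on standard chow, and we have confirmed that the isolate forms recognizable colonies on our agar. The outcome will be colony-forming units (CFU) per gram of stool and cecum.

The usual first choice would be to add antibiotics to the water and look for around 10⁵ CFU/g. That would disturb the bacteria our question concerns, and the threshold could reject real carriage. Without antibiotics, Candida glabrata can persist for three weeks at only about 10³ CFU/g of cecum. Even that rests on one facility, and elsewhere it can disappear within days, for unknown reasons. Our species therefore needs its own pilot.

We will keep several cages on plain water, gavage 10⁸ cells once as a starting dose, and house saline controls separately. Weighed stool will be plated on days 1, 3, 7, 10, 14, 17 and 21, and cecum on day 21, always including undiluted homogenate. Plating 0.1 mL from 50 mg in 1 mL gives a detection limit of 200 CFU/g.

We will report the fraction positive alongside log CFU/g. Carriage requires that most mice plateau and remain positive on day 21, with negative controls. If counts vanish despite a viable inoculum and sensitive plating, we will report clearance.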